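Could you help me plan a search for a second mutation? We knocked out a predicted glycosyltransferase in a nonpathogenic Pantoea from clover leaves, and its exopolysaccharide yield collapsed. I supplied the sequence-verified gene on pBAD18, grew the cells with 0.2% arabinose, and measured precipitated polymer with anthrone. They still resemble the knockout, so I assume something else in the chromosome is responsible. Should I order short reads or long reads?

Blaming a second mutation now could discard the right gene. Excess glycosyltransferase can suppress polymer as severely as its absence, while promoter leakage alone may restore it.

Before sequencing, grow knockout and parent, each with empty vector or construct, at zero and 0.2% arabinose without glucose. Compare polymer per cell density at matching growth phases. Repeatable uninduced rescue establishes complementation and removes your reason to sequence. If the induced construct impairs the parent relative to empty vector, your original negative is uninformative. This behavior is sparsely documented, so let both conditions decide.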